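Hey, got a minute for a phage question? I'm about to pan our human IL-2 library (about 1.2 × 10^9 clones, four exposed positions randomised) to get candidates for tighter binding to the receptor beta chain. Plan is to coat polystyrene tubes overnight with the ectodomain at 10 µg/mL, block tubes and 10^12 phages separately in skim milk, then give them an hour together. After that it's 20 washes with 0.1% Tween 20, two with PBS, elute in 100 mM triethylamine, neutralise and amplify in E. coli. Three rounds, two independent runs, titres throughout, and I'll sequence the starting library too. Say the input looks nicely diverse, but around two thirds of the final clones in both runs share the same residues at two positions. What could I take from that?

Let's put numbers on it first. Four randomised positions give 160,000 proteins, so our library covers them many times over. Any particular pair of residues should start at roughly 1% or less. Reaching two thirds in both runs is strong, reproducible selection, and the input sequences let us exclude a starting bias or a large parental carryover.

What else could we be selecting? We might get phages that stick to milk or plastic, but preblocking and twenty detergent washes work against them. We would also expect those to be assorted sticky sequences or broken inserts, so they are an unlikely source of a tidy two-residue motif in intact IL-2.

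The more credible alternative is better display or growth, which would repeat in both runs. Growth alone would need roughly a fourfold or greater advantage every round, which is a lot for two surface substitutions. Better folding and display could contribute more, since IL-2 is not an easy protein for E. coli to export. Still, those phages must bind the receptor to be recovered, so this mainly affects how we rank the candidates. Rising recovery across rounds would support enrichment of binders.

We can conclude that these two residues are favoured under selection on the beta chain, and that clones carrying them are sound candidates for tighter binding. A wild-type consensus residue suggests a position worth preserving, while a new one suggests an improvement. We would take several forward and compare them with wild type by display-normalised phage ELISA, then as purified proteins, to measure any affinity gain.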